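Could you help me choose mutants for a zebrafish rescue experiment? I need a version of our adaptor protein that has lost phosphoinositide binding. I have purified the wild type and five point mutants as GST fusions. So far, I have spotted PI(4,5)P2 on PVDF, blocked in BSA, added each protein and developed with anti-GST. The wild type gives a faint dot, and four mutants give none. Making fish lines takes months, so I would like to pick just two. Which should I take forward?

Hold off on choosing, and repeat the binding test with the protein already mixed into the blocking buffer. Blocking first can suppress genuine signal, perhaps because BSA covers the lipid head groups before your protein arrives. With the wild type barely visible, a mutant that retains considerable binding could look blank, and you would build a fish line on a false negative.

1. Prepare identical PVDF strips with 1 µL spots of lipid at 10, 1, 0.1 and 0.01 mg/mL in 65:35:8 chloroform:methanol:water. Include solvent alone and a nonbinding lipid. Dry for 30–60 minutes.
2. Make 3% BSA in PBST (PBS with 0.1% Tween 20) that day, since old buffer can spoil the assay. Add each variant to its own portion at 2 µg/mL. Set up GST alone and a known binding pair as controls.
3. Put each dry strip straight into its protein mixture, with no earlier block. This is the change that matters most. Rock for 1.5 hours at room temperature.
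4. Give the strips four 10-minute washes in PBST.
5. Apply anti-GST and then HRP-conjugated secondary antibody, each for one hour at room temperature in blocking buffer, repeating the washes after each. Capture all strips in one unsaturated chemiluminescence exposure.
6. If the wild type is still weak, spot more concentrated lipid. Bigger drops mostly make wider dots, and extra protein invites background.

The benefit has been examined for only a few proteins, and I cannot predict its size for yours. To find out, include a pre-blocked wild-type strip with the same protein incubation time.

Shortlist mutants that stay blank where the wild type is clearly positive. Then test them beside the wild type by liposome sedimentation, and make lines from two whose defect holds up.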